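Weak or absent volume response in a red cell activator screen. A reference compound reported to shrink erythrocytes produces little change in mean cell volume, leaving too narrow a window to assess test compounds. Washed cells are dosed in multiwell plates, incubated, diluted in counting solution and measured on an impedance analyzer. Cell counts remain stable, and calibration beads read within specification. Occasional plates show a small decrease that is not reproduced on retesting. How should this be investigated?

Check the assay buffer first. Assuming the reference acts through PIEZO1 or the Gardos channel, shrinkage needs calcium and an outward potassium gradient, and washed cells are often left in calcium-free PBS. Variable trace calcium could explain the occasional response. Use HEPES-buffered saline with 1 to 2 mM calcium, 4 to 5 mM potassium and glucose, without albumin. If your reference is Yoda1 and you need to screen in RPMI/Albumax, include 6 and 24-hour readings, since 1 µM can take about six hours to dehydrate human red cells detectably there, probably because calcium is low.

Next most likely are poor compound delivery and loss of the response during measurement. To separate these, run vehicle, a fresh reference dilution series and 1 µM A23187 in tubes at about 1% hematocrit, in both the current and recommended buffers. Sample at 10, 30 and 60 minutes, reading immediately after dilution and again after the usual plate delay.

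Rescue by the new buffer identifies the cause. If only A23187 works, check the reference for precipitation, degradation or insufficient dose. If tubes work but plates fail, check dispensing, mixing and adsorption to plastic. If shrinkage fades in counting solution, shorten and standardize the delay. If nothing works, try fresh blood and cross-check by osmotic fragility, since stored cells lose potassium and beads verify only the instrument's sizing.

Resume screening once control plates give a Z′ of about 0.5 or better on separate days. If the volume window stays narrow, use protection from lysis at a single hypotonic concentration, chosen to lyse about 80% of vehicle cells.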